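Changing two tryptophans in the recognition domains of DTX2 stops this enzyme modifying its target, tankyrase. Cutting out the same domains leaves it working. The spoiled domains possibly misfold or get in the way, making a dispensable region seem essential.

A receptor in the developing fly wing shows a related contrast. Depleting it locally sends surplus signalling ligand into neighbouring tissue. Blocking the pathway with a shortened receptor does not, because that receptor still captures ligand. In each case, the outcome depends on whether the useless part is still there.

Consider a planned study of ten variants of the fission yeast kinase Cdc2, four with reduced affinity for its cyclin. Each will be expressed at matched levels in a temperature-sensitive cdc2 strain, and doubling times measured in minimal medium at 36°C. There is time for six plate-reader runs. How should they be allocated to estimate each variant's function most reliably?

Every proposed run contains an inactivated protein that may retain its binding surfaces and so withhold partners from others. Host Cdc2 could capture cyclin much as the shortened receptor captures ligand, although here capture is unwanted. The four weak binders would suffer most, and six repeats would merely give a precise underestimate of their function. For Cdc2 this is only a suspicion, and evidence from other proteins is mixed.

Allocate the runs so that they test it, because matched expression cannot show that a variant is free of competition from the resident protein. First build a host with repressible chromosomal cdc2, and verify depletion by a blot that distinguishes the two sources. Then include both hosts in every run at 36°C, with identical constructs and fresh transformants. Keep the apparently healthy variants, since resident copies of any self-assembling protein may hide faults. Analyse the hosts separately, read selective recovery of weak binders as probable competition, and estimate function from the depleted cells.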